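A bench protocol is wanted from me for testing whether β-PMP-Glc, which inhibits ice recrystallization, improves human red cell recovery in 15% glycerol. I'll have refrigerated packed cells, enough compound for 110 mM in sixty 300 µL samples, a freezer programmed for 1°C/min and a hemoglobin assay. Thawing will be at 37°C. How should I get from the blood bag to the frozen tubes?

The unspecified stretch lies between mixing and cooling, and convenience will fill it unless I do. Two solutes added together needn't be ready together. One may equilibrate almost immediately while the other is still reaching its site of action, so handling that suits the familiar ingredient can misrepresent the new one.

By habit I'd keep refrigerated cells cold and freeze promptly. Glycerol would give its usual 30–40% integrity, but the glucoside tubes would give around 20% or less, and I'd report a harmful additive. Given 5–10 minutes at room temperature, that same dose yields about 50%. Different rates of entry might explain this, though neither uptake nor the injury is understood.

I'll therefore bring cells and solutions to room temperature, stagger the mixing, and allow each tube 10 minutes. Around that standard I'll run 0, 5 and 30 minutes, and the same four times on ice, all with matching glycerol controls. Then I'll nucleate at −5°C, hold five minutes, cool to −40°C and transfer to −80°C.

Spare compound goes to doses on either side of 110 mM. I won't interpolate from zero, since 55 mM can be worse than adding nothing. I'll choose the final timing from thawed samples, because unfrozen cells look healthy after an hour's exposure even though half an hour already costs some freezing survival.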